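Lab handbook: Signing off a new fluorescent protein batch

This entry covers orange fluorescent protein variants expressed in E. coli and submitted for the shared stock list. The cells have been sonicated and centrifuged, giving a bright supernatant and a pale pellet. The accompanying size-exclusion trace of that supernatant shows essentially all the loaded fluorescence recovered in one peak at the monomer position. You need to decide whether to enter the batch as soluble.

Accept the batch as soluble in this buffer. Sonication can mislead by dispersing bright aggregates into the supernatant, which is why tags are otherwise ranked by extraction in mild detergent, such as B-PER, without sonication. Such particles would elute early from a sizing column or be lost on it. This fluorescence was fully recovered at monomer size, so dispersed aggregates do not explain it.

1. Resuspend the pellet to the supernatant's volume, so that the readings are comparable.
2. Measure both fractions in the linear range and subtract empty-vector blanks, because lysate has its own fluorescence.
3. Record supernatant signal divided by the combined signal as the soluble fraction.
4. Run both fractions on SDS-PAGE, since misfolded protein may be dark.
5. File the trace with the entry, because it justifies the reading. Use as a mammalian tag still requires tests in cells.

For submissions without a trace, remember that labs disagree on how much sonication distorts the result. Check by extracting one half of a culture with detergent and sonicating the other.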